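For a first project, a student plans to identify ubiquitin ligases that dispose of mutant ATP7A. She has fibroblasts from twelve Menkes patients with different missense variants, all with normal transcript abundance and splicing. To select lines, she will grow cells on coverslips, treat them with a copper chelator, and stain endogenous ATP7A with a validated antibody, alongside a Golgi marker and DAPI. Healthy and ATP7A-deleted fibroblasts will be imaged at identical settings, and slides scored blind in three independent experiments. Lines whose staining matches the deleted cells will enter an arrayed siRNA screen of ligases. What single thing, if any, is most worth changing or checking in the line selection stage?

We want lines in which ATP7A is made and then destroyed. Normal transcript abundance and splicing remove the main RNA explanations, while the deleted cells, identical settings and blind repeats take care of background and scoring bias. A substitution could spoil the antibody epitope, but that would affect only the occasional variant lying within it.

The larger step is from no visible staining to no protein. Endogenous ATP7A is fairly scarce, and we see it easily because it is concentrated in the trans-Golgi network. Suppose a variant misfolds and stays in the endoplasmic reticulum without being degraded any faster. The same number of molecules is now spread through a network filling a large, flat fibroblast, and the signal per pixel may sink into the background. That line would look like the deleted cells despite having a normal amount of protein.

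Does the chelator protect us? It favours Golgi residence by suppressing copper-driven export, which helps with Menkes cells because they accumulate copper. But it cannot bring in protein that never left the endoplasmic reticulum, and it may not retrieve variants stuck in vesicles or at the surface. The Golgi marker tells us where to look, and antibody validation establishes specificity, but neither shows that we could detect a dispersed pool. Three experiments would simply reproduce the same misclassification.

There is therefore a real risk of screening lines whose protein is merely mislocalised, leaving no ligase knockdown able to restore a loss that never occurred. The one change we should make is to select on total ATP7A by immunoblot of whole-cell SDS lysates, alongside the healthy and deleted controls and under the intended screening conditions. With only twelve lines this is a small job, and only those with clearly depleted protein should enter the screen.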